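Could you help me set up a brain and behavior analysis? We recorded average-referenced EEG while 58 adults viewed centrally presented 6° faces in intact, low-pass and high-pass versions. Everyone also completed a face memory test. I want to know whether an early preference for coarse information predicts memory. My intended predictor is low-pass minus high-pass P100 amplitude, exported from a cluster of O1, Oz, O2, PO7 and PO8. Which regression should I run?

Rebuild the predictor first. High-pass faces like yours can drive O1, Oz and O2 negative while lateral sites stay positive. Your difference score could therefore reflect cancellation within the cluster, even if the all-condition waveform looks fine.

Plan on PO7 and PO8 for every image type. Because this pattern varies among laboratories, view all five channels separately by condition, alongside topographies near 100 ms. Retain only sites that peak positively for all image types, and decide before looking at memory scores.

Set a common search interval, initially 60 to 140 ms, and stretch it until every peak fits comfortably. The high-pass response may lead or lag, and may be weaker or stronger. Extract each person's highest local maximum per electrode and condition, verifying that it precedes the N170. Where there is none, flag it and inspect polarity instead of entering zero.

Then compute your difference at each site, average the two, and regress memory on that score. Interpret it cautiously, since some of the negativity may reach the lateral electrodes too.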